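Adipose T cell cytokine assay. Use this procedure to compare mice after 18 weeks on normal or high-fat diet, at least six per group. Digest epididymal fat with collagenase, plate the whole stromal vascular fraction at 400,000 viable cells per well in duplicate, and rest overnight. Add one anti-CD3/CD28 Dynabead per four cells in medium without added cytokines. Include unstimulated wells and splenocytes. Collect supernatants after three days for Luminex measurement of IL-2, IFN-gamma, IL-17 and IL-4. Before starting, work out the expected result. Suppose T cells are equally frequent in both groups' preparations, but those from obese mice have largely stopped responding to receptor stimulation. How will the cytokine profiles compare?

Your beads act through CD3 and CD28, so the increase over unstimulated wells should depend on the very response you suppose is lost. Equal T cell frequencies and equal viable cell numbers give equal starting T cell inputs, and there is no added cytokine to rescue unresponsive cells. One bead per four total cells is also enough: if T cells are roughly 5 to 10% of the fraction, each has about two to five beads available.

The other cells in the well deserve some thought. Obese fat contains more inflammatory macrophages, and NK or other innate cells can make some of these cytokines. To erase the difference, however, they would have to match the output of activated lean T cells without being directly stimulated by the beads. That is unlikely, particularly for IL-2, and their spontaneous secretion will appear in your unstimulated wells. Macrophages could also engulf beads or suppress T cells, but that would deepen the expected deficit. It only limits your ability to call the defect intrinsic without sorting the cells.

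Consumption could work the other way, because lean epididymal fat is rich in regulatory T cells that take up IL-2 over three days. This may narrow the IL-2 gap, but it would have to remove nearly all the induced IL-2 to close it, and similar losses across all four cytokines are unlikely.

You should expect lean cultures to show clear bead-induced secretion, while obese cultures stay near their own unstimulated baseline and have lower stimulated levels. The contrast should be clearest for IL-2 and IFN-gamma, with IL-17 and IL-4 following wherever the lean signal is comfortably above detection. Compare stimulated minus unstimulated values for each mouse, since obese baselines may be higher. Splenocytes should confirm that the beads work, and will respond in both groups if the defect is confined to fat.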